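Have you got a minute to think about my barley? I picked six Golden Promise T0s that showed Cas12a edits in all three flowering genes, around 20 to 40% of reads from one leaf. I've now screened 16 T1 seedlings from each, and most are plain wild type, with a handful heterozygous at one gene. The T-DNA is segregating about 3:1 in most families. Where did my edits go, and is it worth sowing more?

Your T0s were most likely mosaics, with edits that arose late in the leaf and mostly missed the cells that made the grain. A true heterozygote gives about 50% edited reads and passes an edit to three quarters of its progeny. The T-DNA is transmitting normally, so weak Cas12a activity is the likely cause, especially at barley growing temperatures.

I wouldn't sow more just to find a triple. Instead, I would do the following:

1. Keep the heterozygotes. Edits in plants without the T-DNA are certainly inherited, and you can combine them by crossing if all three genes are represented.
2. Give T-DNA-positive seedlings, especially those heterozygotes, a week or two at about 28 to 30°C, returning them to cool conditions well before spikes develop. It may help, and it is cheap. Genotype and harvest tillers separately, then screen T2s from the best.
3. Start a new transformation in parallel if you need the triple. Use intron-containing, temperature-tolerant LbCas12a (D156R) with individually ribozyme-flanked guides, if you haven't already, or fall back on Cas9.

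Next time, sample two or three tillers per T0 and favour plants with the same one or two alleles throughout, at around 50 or 100%. Check your existing reads too, as a family whose parent had one dominant indel is the best candidate for further sowing.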